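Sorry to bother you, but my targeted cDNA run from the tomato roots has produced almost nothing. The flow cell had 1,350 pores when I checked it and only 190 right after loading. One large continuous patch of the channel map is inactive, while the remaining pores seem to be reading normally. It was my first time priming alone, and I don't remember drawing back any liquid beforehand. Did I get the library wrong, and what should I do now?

Your library is probably fine. One continuous dead patch straight after loading strongly suggests an air bubble. A little air normally sits under the priming port, and unless you draw it back, priming pushes it across the array and destroys the membranes. It's a very common first slip.

Look for a bubble over the array, although it may have moved on. Contaminants from roots or detergent would usually damage pores across the whole map.

Those pores won't recover, even with washing. Leave the run going and align the reads to check for your targets. If you need more depth, load spare library on a fresh flow cell:

- Open the priming port, set a P1000 to 200 µl and insert the tip upright.
- Turn the dial to 220 to 230 µl, stopping once a little buffer enters the tip. Keep the array covered.
- Slowly add 800 µl of priming mix with no air in the tip, leaving the last few microlitres behind, and wait five minutes.
- Open SpotON, add another 200 µl through the priming port, then drip the freshly mixed library onto SpotON.

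If you have no library left, don't wash the old cell, because you can often recover the library through SpotON and transfer it. A practice run on a spent flow cell will make the next loading much easier.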